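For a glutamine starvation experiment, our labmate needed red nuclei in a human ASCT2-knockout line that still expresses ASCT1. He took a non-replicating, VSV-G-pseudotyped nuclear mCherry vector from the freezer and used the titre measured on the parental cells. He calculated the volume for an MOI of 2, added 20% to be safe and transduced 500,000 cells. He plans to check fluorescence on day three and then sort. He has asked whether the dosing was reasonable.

Most people would start with the parental titre and add a small margin, and here that is the right choice.

The habit fails when the target has lost the receptor on which the titre depended. A BaEV-pseudotyped vector in these cells would be such a case. It enters mainly through ASCT2, and human ASCT1, although a listed alternative, can leave the effective titre about a thousand times lower. He would then have to measure entry on the knockout itself or switch envelopes.

His vector carries VSV-G, however, which enters through members of the LDL receptor family. Deleting ASCT2 does not remove that route, so there is no reason for a special receptor pilot or a much larger dose.

With his margin, the MOI is 2.4, and the expected positive fraction is 1 − exp(−2.4), or about 90%. Ordinary differences between clones may shift this somewhat. He should make his planned check against untransduced cells, divide the yield he needs by the positive fraction and by sorter recovery, and proceed with the sort.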